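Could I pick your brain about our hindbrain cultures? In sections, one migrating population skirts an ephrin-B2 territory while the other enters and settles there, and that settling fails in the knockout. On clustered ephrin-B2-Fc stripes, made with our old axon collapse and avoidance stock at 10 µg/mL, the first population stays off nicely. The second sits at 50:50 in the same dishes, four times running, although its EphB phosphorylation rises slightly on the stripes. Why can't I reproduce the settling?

Most likely your dose, chosen for repulsion, is too low for settling. Stopping cells on a stripe can take more protein than repelling them. The first population shows that your stock is active, and the slight phosphorylation suggests that the second detects it, perhaps too weakly to halt. I would first run 50 µg/mL beside your usual 10, against Fc stripes matched to each dose in molarity and antibody concentration. Keep the first population in as your control and score each separately, looking for a dose that shows both responses while Fc stays near 50:50. The threshold for your cells is uncertain, and Eph responses can also turn adhesive at weaker signal strengths, so extend the series to 1, 3 and 30 µg/mL, both clustered and unclustered, if that fails.

The next possibility is that the assay cannot show settling. Cells must move enough to encounter stripes, and a strong adhesive coat can either pin them down or hide a modest preference. Reduce the polylysine or laminin, and let cells migrate into the pattern from explants, which better resembles their arrival in vivo. Take them at the age when they normally settle.

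Third, ephrin-B2 may be necessary without being sufficient. Settling could require membrane-bound ligand or a partner such as a cadherin or local matrix protein. Also, unless your knockout is restricted to the territory, the migrating cells might need their own ephrin-B2 for reverse signalling. If they express it, try EphB-Fc stripes.

The quickest discriminator is an overnight film of the dose series, with frames every 5 to 10 minutes, scoring speed, pauses and residence time per lane. You will want this even if cells accumulate, since fixed counts cannot distinguish arrest from attraction or adhesion. Cells that barely move implicate the substrate, while slowing at particular doses gives you your working condition. Free movement across every condition, including the high dose, points to missing context.

In that case, offer them ephrin-B2-expressing cells beside control cells, or membrane stripes from wild-type and knockout territory. The most decisive fallback is to put labelled wild-type cells on wild-type and knockout slices, and then do the reverse, which tells you which side needs the gene.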